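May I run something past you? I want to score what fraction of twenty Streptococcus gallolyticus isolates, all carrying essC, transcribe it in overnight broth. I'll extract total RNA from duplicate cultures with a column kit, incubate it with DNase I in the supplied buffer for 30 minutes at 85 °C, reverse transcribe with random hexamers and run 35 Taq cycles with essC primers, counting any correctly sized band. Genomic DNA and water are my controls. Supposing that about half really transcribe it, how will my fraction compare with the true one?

All twenty carry essC, so the score depends on the PCR seeing only cDNA. Column preparations usually carry over some genomic DNA, which leaves the DNase to deal with it. But 85 °C is a problem. DNase I works at about 37 °C and is routinely inactivated at 65 to 75 °C, so it will die almost immediately. Half an hour that hot in a magnesium-containing buffer will also fragment your RNA, while the DNA remains amplifiable.

Would enough be left to matter? Thirty-five cycles can detect roughly tens to hundreds of copies, and carryover should comfortably exceed that. The band will be the same size as one from cDNA, and neither control would expose it: genomic DNA will be positive and water negative, as expected.

I'd digest at 37 °C, remove the enzyme, and run a no-reverse-transcriptase reaction for every preparation, counting bands only when that is blank. As written, you will probably score all or nearly all twenty as positive, about double the true fraction.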